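When making open-pored foams from water-in-oil emulsions stabilized by particles and a little surfactant, don't assume you can premix the stabilizers. In acrylate/thiol monomers with fatty acid-coated hydroxyapatite, adding surfactant just before the last water portion gives a stable emulsion and connected pores. Adding it before any water gives no stable emulsion, and adding it after all the water leaves pores closed. Those two failures rest on preliminary observations, and results differ between labs, so check the order in your own system.

The cause isn't established. Early surfactant may change particle wettability, while waiting may let particles anchor first. Closed pores after final addition could reflect too little surfactant or mixing, rather than timing.

This recipe works:

1. Use 90 mol% neopentyl glycol diacrylate with 10 mol% 1,4-butanedithiol, and sieved, myristic acid-coated particles (mean 53 nm, coverage 17–38 µmol/m²).
2. Disperse 8.5 wt% particles in two lots of monomer, one containing 1 wt% benzoyl peroxide and the other 1 wt% trimethylaniline.
3. For each, measure enough 1% w/v aqueous calcium chloride to make 68.5% of the volume, and divide it into three portions.
4. Shake in the first two portions separately, in 25-second bursts. A reciprocating saw adapted as a shaker works at its lowest speed. In limited experience, centrifugal mixing disperses these particles but fails to form particle-only emulsions.
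5. Add 2.5 wt% polyglycerol polyricinoleate surfactant, diluted with an equal mass of the thiol, then shake in the last portion.
6. Combine both emulsions through a static mixer and cure overnight at 37 °C.

This order doesn't guarantee open pores. At 2.5% surfactant, 5% particles gives more open foam but poorer stem cell attachment and viability, 12% gives closed pores, and 8.5% is a compromise with modest interconnection. At 8.5% particles, raising surfactant from zero to 2.5% opens pores but shrinks them and slightly lowers viability. It isn't established whether cells can migrate through this foam, or whether the timing carries over to other particles or surfactants.

Whatever your chemistry, compare small batches with early, intermediate and final addition at equal dose, dilution and mixing. Watch for separation, then examine fractured foam by electron microscopy for windows between pores, because a stable emulsion can still cure closed. For scaffolds that cannot be washed, test cells on unwashed foam.

If no batch is stable, revisit the coating and mixer. If all stable batches cure closed, try fewer particles or more surfactant and recheck the cells. Otherwise, use the simplest order that gives stable, open foam that cells tolerate.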